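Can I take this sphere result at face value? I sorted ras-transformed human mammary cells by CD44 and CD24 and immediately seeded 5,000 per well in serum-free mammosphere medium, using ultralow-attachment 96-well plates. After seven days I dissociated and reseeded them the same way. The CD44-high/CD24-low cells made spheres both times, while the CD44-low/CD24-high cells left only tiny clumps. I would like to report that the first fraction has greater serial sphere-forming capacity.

Best answer: Patterns like yours arise because cells denied a surface must survive and divide in suspension. Stem-like cells can do that and start again after dissociation, whereas non-stem cells mostly die or linger as small aggregates.

Mammosphere medium does cause trouble when people use it to expand sorted fractions on adherent plastic. There the stem-like culture acquires epithelial CD24-high cells within a couple of weeks and the non-stem culture is lost. For that job, supplemented medium with 10% serum is the better starting point.

Your cells went straight into ultralow-attachment wells, so there was no period of attached growth in which that could happen. You used the medium for its intended assay, and poor growth of the non-stem fraction is part of the readout.

Go ahead and report greater serial sphere formation, applying one size cutoff to both fractions and giving counts per cells seeded for each round. Experience with these fractions differs among labs, so confirm the pattern with an independent sort, as you would for any result.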